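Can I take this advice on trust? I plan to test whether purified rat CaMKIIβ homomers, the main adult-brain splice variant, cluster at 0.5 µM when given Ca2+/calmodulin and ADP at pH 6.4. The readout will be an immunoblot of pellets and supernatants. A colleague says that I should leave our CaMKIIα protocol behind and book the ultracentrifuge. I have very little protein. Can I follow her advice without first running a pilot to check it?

Yes, you can go straight to 100,000 × g. With your variant, concentration and conditions, induction clearly increases the β pellet at that force. At 16,000 × g, which serves well for α, the increase barely registers, and you could wrongly decide that β does not cluster. You need no pilot to choose the force, although non-induced controls remain part of the measurement.

1. Pre-clear the stock for 45 min at 100,000 × g and 4 °C, and keep the supernatant.
2. Set up 0.5 µM kinase in 25 mM PIPES pH 6.4, 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20. Induce with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP for 5 min at room temperature.
3. Alongside it, prepare a non-induced tube at pH 7.4 with 50 mM EGTA and no calcium, calmodulin or ADP. Make a second such tube at pH 6.4, since the first reports background only in its own buffer.
4. Spin all three for 30 min at 100,000 × g and 4 °C.
5. Blot every pellet and supernatant, and express induced pelleting relative to the controls from that run. You need an increase over the pH 6.4 control to credit Ca2+/calmodulin and ADP with the effect.

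Expect a weaker response than α would give, because β responds less at either force. The reason it needs the harder spin is unsettled. Its clusters may be smaller or less dense, and induction might also make some free holoenzymes pellet more easily, so describe your result as induced sedimentation without assigning a cluster size.

Neither question changes which spin to use. Book the ultracentrifuge and spend your protein on the induced reaction and its controls.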